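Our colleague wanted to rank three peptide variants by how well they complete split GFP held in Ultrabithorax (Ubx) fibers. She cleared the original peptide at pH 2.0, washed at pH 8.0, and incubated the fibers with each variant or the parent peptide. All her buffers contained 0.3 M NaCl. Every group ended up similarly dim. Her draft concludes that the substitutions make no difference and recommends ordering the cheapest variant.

The ranking is unsupported, because even the parent peptide failed to restore brightness. Her fibers were probably unable to bind anything. Removing the strand exposes a pocket edged with negative residues, which likely fasten onto the positive scaffold during washing.

She should repeat the preparation on new fibers with 1.25 M NaCl in both the acid, 100 mM glycine-HCl at pH 2.0, and three refolding washes of 100 mM sodium phosphate at pH 8.0. Concentrations of 1.0–1.25 M weaken that attraction enough. Stopping at 0.5 M would not, and going to 1.5 M would bury differences under residual fluorescence. Detergent alone is no remedy.

Before comparing variants, she should verify that 120 µM parent peptide clearly beats a blank after a night at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0. Readings need adjusting for fiber width and blue fluorescence, then referencing to unstripped material. Evidence for this treatment is slim and repeated reuse is unestablished, so each variant deserves its own replicate fibers, stripped once.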